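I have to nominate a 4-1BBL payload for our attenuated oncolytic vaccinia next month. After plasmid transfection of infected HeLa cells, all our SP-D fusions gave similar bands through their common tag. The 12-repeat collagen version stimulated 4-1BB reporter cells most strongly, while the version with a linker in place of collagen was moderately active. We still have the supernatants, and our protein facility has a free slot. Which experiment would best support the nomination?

The usual first move would be to purify the proteins and compare them at matched concentrations. However, supernatant activity is roughly concentration times activity per unit protein, and that experiment measures only the second term. The first can drop sharply when a collagen-containing fusion moves from plasmid to genome, enough to put a collagen-free design ahead. Your equal bands do not rule this out.

Spend the month making both the 12-repeat virus and the linker virus. With sequence-confirmed, titred stocks, run parallel HeLa infections using one multiplicity and one harvest time. Put dilution series of the old and new supernatants on the same reporter plate, and read off the dilution factor at a fixed signal below the plateau. Blot for the tag under reducing conditions to distinguish scarce protein from poorly functioning protein.

Nominate the recombinant with reproducibly higher activity per volume, once its replication matches the empty vector. I would tentatively expect better expression without collagen, but the evidence is narrow and the cause is unknown.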